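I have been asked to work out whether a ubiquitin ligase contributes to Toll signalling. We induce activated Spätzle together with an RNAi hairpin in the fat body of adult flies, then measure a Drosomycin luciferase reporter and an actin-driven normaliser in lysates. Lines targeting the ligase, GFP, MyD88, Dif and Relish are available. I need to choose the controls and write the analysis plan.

Before using Relish as a negative control, I should recall where that goes wrong. In S2 cells, Spätzle-induced Drosomycin needs Relish as well as Dorsal, even though upstream Imd components are dispensable. Labs do not all agree on that, so I would check it with a knockdown panel if we moved into culture.

These lysates come from adult flies, where Dif is the main Toll effector. The cell culture finding does not extend to them, and I can use the conventional controls.

1. I will use MyD88 and Dif as the knockdowns expected to reduce induction, and Relish as the Imd-side comparison expected largely to spare it. GFP hairpin flies with and without Spätzle will define full induction and baseline.

2. I will match age, sex, temperature and genetic background, collect from independent crosses, and confirm that each hairpin lowers its target transcript.

3. For every lysate, I will calculate R as reporter divided by normaliser. Percent activity is 100 × R(knockdown)/R(induced GFP), and the uninduced flies show where complete loss of induction lies.

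4. I will read the controls first. If MyD88 and Dif knockdowns lower the signal and Relish knockdown largely preserves it, a drop with the ligase hairpin supports a positive role in the Toll response. A second, nonoverlapping hairpin should reproduce it.

5. If the ligase knockdown raises the signal instead, I will combine it with MyD88 knockdown. Suppression would show that the increase requires MyD88, although the ligase could still act downstream of it.

6. I will finish by measuring endogenous Drosomycin, Attacin A and Diptericin with and without infection, because a regulator can affect individual targets differently.

The lines we already have are suitable controls, so I can start collecting flies for the crosses.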